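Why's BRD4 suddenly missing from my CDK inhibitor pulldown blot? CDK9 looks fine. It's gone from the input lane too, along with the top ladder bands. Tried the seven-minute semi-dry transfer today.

Your short transfer almost certainly left BRD4 in the gel. The long isoform runs at around 200 kDa and moves out much more slowly than CDK9 at 42 or 55 kDa. Losing the input signal and the top ladder bands as well points to the transfer, so the pulldown itself is probably fine.

The quickest check is to look at the gel, if you still have it. Leftover ladder bands, or plenty of large proteins after Coomassie staining, would confirm it. Otherwise, a Ponceau stain of the membrane should show the input lane fading toward the top. If the fading is patchy or one-sided, suspect poor contact or a dry stack too.

For the rerun, I'd go back to your previous method if it worked, or use these conditions:

- Run a 3 to 8% Tris-acetate gel or a 4 to 12% gradient, since large proteins escape more easily from low-percentage acrylamide. Stop before CDK9 reaches the bottom.
- Wet transfer at 100 V for 90 to 120 minutes with an ice pack, or at 30 V overnight in the cold room.
- Use Tris-glycine transfer buffer with 10% methanol, adding 0.02 to 0.05% SDS if large proteins still stay behind.
- Use 0.45 µm PVDF, prewetted in methanol, and check with Ponceau before blocking.

If you only have the semi-dry unit, choose its high molecular weight program, typically 10 to 15 minutes on rapid systems, with the recommended buffer. Try it on spare input lysate before committing any more eluate. Should CDK9 weaken with the longer transfer, cut the gel at about 100 kDa and transfer the two halves separately.

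If today's gel is still wet and unfixed, try transferring it onto a fresh membrane before staining it, as you may recover the BRD4. Keep the original membrane for CDK9, but don't draw any conclusion about BRD4 binding until it shows up in the input lane again.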